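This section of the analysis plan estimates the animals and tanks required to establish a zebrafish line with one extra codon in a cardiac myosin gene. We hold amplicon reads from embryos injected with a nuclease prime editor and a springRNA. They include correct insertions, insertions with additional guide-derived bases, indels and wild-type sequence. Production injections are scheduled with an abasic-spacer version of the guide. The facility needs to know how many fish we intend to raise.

The estimate will rest on yield, calculated as exact reads divided by all reads, including unedited ones. The abasic guide will be assigned the same yield as the existing springRNA.

Adding scaffold-containing reads to the exact count would leave us with too few fish. Although the spacer suppresses scaffold copying, embryos do not show the accompanying gain in exact alleles seen in human cell culture. Evidence is limited to a few loci, so a small gain is possible, but we will not budget for one.

Before requesting tanks, we will pilot a pegRNA carrying a homology arm of about 13 nt, which should raise yield severalfold. We will sequence roughly ten individual embryos per design and adopt the highest-yielding guide.

Embryo yield will guide the size of the first cohort, but it is not a founder rate. We will outcross the first adults and sequence their offspring to estimate the transmitting fraction, f. The number to screen for a 95% chance of at least one founder is then ln(0.05)/ln(1 − f), rounded up.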